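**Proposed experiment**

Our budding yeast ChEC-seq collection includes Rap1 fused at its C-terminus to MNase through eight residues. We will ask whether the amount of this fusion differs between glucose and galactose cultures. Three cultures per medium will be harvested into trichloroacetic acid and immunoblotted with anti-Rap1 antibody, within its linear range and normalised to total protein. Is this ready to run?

**Colleague's comments**

A housekeeping control could shift with carbon source, but normalising to total protein avoids that.

I did pause at the enzyme on a very short arm, since such an arm can leave it stranded away from its substrate. That probably explains why this Rap1 fusion gives no detectable cleavage, and for mapping I would insist on the 33-residue linker.

To mislead you, though, the defect would have to lie between the protein and your readout. You are measuring antibody binding to denatured protein, which requires no DNA cutting at all. The nuclease may well never reach DNA in either medium, and the bands will still report how much fusion is present. Run it as written.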